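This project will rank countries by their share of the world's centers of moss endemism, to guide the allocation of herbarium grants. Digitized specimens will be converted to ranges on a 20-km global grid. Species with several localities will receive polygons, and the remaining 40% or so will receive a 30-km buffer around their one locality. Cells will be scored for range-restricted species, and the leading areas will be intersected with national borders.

The species weights will be settled before any country is ranked. Under the usual weight of 1/A, where A is range area, numerous single-locality species can create scattered small centers, each adding to a national total. These might reflect collecting rather than endemism.

We will therefore calculate 1/(A + c), with c = 60,000 km² as the first candidate and 0, 15,000 and 120,000 km² as alternatives. For each value, we will sum weights by cell, project to equal area and take the highest-scoring tenth of land as centers.

Each map will be inspected against specimen density and documented areas of moss endemism. We will retain 1/A if it yields few specks, and use little or no constant if thoroughly searched surroundings lack the species concerned. If specks coincide with collecting sites in otherwise unsampled land, we will select a value that fades them while retaining documented small centers, avoiding values so large that the map approaches plain richness.

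Countries will then be ranked by their share of center area on the selected map.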